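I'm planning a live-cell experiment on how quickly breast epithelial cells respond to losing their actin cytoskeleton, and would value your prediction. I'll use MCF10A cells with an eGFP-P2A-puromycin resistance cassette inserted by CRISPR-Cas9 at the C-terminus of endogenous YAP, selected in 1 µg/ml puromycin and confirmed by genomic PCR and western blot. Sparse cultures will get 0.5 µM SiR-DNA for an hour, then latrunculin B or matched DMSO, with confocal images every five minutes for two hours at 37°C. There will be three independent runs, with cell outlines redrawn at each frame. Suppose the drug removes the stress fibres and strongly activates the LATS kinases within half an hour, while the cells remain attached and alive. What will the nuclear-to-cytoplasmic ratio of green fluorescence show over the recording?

Because P2A follows eGFP, the fluorophore stays attached to YAP and only the resistance protein is released. Green fluorescence therefore tracks YAP, which LATS phosphorylation shifts towards the cytoplasm.

The tag could conceivably hinder this movement. It adds about 27 kDa to a protein of roughly 55 kDa and masks the C-terminal PDZ-binding motif, which may alter the resting distribution. However, the LATS sites and 14-3-3 binding site remain intact, and endogenous expression is unlikely to saturate the retention machinery. Exchange takes roughly minutes, so transport would have to slow about tenfold or more to obscure a response over two hours.

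Cell rounding could also mix nuclear and cytoplasmic signals. Confocal sectioning and redrawn outlines should keep that error well below the roughly twofold change expected. Degradation of phosphorylated YAP generally takes hours and should mainly dim the signal after redistribution.

The nuclear-to-cytoplasmic ratio should therefore fall. As a rough estimate, it will start around 1.5 to 2.5, begin declining within 10 to 30 minutes, and approach 1 or below by about an hour, remaining low thereafter. DMSO controls should retain their nuclear enrichment, with some fluctuation in individual cells.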